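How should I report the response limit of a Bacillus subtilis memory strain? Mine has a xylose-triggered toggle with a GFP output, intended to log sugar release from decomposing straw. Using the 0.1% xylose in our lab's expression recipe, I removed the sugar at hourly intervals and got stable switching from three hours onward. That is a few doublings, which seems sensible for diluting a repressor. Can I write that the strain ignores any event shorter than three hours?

You can only say that for 0.1% xylose, and only to the resolution of your hourly samples. A recipe that gives good sustained expression may relieve repression too slowly or incompletely to register a short burst. At a higher concentration, the required exposure could be several times shorter. A delay that resembles a few doublings does not prove that dilution sets it.

To find the limit, do the following.

1. Test 0.1, 0.25, 0.5 and 1% xylose, each for 15, 30, 60 and 180 minutes. Run the full range, as the first step up may do nothing even when a larger one works. Compare growth across doses.
2. Wash the cells twice, then regrow them without xylose for several generations.
3. Treat a version lacking the feedback repressor in the same way. It should finish off. If it does not, leftover sugar or GFP may be producing your apparent memory.
4. Measure single cells against a threshold drawn from an uninduced culture. Do not require them to match the brightness of cells kept in xylose.
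5. Decide what switched fraction counts as detection, and read off the shortest successful exposure at each concentration. Bear in mind that the response can plateau with many cells still off.
6. Increase xylose until there is no further benefit or growth suffers, then sample more finely near the cutoff.
7. Check how long the state survives under conditions like those in your straw.

State each duration with its xylose level, fraction on and time after washout. The size of this effect is poorly mapped across hosts and inducers, so only your own grid can supply it.

Also measure how much xylose the straw releases. Rapid switching at 1% is useless if the cells only encounter traces. If you cannot do more experiments, name the tested dose and add that stronger pulses may be recorded much sooner.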